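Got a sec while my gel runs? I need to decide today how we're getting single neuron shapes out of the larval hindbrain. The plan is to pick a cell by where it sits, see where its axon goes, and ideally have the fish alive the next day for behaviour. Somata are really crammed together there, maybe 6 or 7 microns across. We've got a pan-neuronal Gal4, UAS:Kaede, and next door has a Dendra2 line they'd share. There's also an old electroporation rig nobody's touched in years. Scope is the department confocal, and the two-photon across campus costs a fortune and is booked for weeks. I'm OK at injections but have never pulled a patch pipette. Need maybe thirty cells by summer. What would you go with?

I'd borrow the Dendra2 line, if it labels your neurons, and try primed conversion. Weak blue plus strong red light converts mainly at their shared focus, whereas 405 also converts cells above and below. An ordinary confocal can do it, given an objective around NA 1.3.

- Mount in 1.5% low-melt agarose with tricaine, with the target ideally 20 microns from the coverslip. By about 50, the converted zone outgrows your somata.
- Scan a 4 to 5 micron circle inside the soma at top speed for up to a minute, with 473 nm (2 to 4 µW at the sample) and 635 nm (1 to 2 mW) on together. Test 488 and 640 if those are your lines. If it's faint, scan longer, since more blue bleaches.
- Check a stack for converted neighbours, allow two to four hours for axon filling, and reconvert if needed. Image, then free the fish to recover overnight.

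Spend an afternoon piloting it, since much of the hindbrain may be too deep, and check next-day health before behaviour.

For deeper cells, or without that objective, use sparse Kaede. Inject about 1 nl of UAS:Kaede plasmid at 10 to 20 ng/µl into one-cell Gal4 embryos lacking the UAS transgene. Raise them in the dark and screen for isolated cells. Using a 40x water objective, scan a 2 to 3 micron spot with 405, starting at a few percent power in one-second bursts until the red plateaus. Thirty cells is realistic, though you're limited to those that happen to express. Superficial cells in your stable line may also convert cleanly enough.

For one exact, deep cell, dextran electroporation is the fallback, with a few weeks of practice. Skip the two-photon, which converts Kaede poorly.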